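A hasty reader of FTMap output would dismiss any protein pocket attracting fewer than 16 clusters of simulated probe molecules as unable to bind a drug. Yet that threshold comes from soluble proteins. In G protein-coupled receptors many real regulatory pockets fall short, probably in part because other sites compete for the probes. A standard set by familiar examples can disqualify much of a less familiar class.

Worked case.

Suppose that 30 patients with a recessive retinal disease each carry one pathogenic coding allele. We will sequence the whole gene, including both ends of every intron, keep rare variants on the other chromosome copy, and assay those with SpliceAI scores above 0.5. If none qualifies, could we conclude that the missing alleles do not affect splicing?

Here too, one number dismisses candidates that nobody has tested, so a class that scores low will look absent. The SpliceAI score corresponds to the probe count, and the receptor pockets to variants at the branchpoint, where the intron forms its loop during removal. For unknown reasons, most pathogenic ones score below 0.5. An empty list could therefore wrongly turn the search away from splicing.

The remedies differ, however. Ranking rescues many pockets, but a damaging branchpoint variant can score zero, beyond the help of ranking or a lower cutoff. Before concluding anything, intersect all the rare variants with experimental and predicted branchpoint maps. Keep substitutions and deletions touching the branchpoint or the two bases upstream, ranking whole-motif deletions and changes at the branchpoint or position −2 highest. Also flag new acceptor dinucleotides between the branchpoint and the natural acceptor, and assay both groups regardless of SpliceAI score.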